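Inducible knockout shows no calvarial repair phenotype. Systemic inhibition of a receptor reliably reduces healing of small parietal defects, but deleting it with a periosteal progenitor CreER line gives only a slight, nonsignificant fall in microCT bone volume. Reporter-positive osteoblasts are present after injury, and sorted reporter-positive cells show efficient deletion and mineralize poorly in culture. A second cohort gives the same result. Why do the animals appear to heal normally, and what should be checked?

Most likely, unrecombined cells do most of the repair and mask a local loss. In small adult mouse parietal defects, over half the new bone can form on the dural surface, which a periosteal driver may miss but a systemic inhibitor reaches. MicroCT pools that with targeted and old bone.

Check your line's coverage first. Count the reporter-positive fraction of osteoblasts separately at the outer surface, leading edge and dural surface at about one and four weeks, in knockouts and Cre-positive controls with the receptor intact. Then trace new bone at each site on central H&E sections from your existing skulls, following the cement line and including at least 0.5 mm of flanking bone. A loss confined to labeled sites supports a real phenotype.

A labeled fraction that falls only in knockouts indicates compensation, while a low fraction in both means the driver misses that site. For either, extend tamoxifen through the first week after injury or try a broader driver such as Gli1-CreERT2, checking its dural coverage.

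If deleted cells still make normal amounts of bone at their own sites, the receptor is probably dispensable in them in vivo. The inhibitor may instead act through dural cells, vessels, immune cells or another target. Give it to knockouts, where continued suppression would show that it acts elsewhere.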